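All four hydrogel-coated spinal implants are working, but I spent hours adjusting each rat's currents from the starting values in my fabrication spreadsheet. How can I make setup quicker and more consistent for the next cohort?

Set currents relative to each rat's motor threshold, since placement and anatomy matter more than fabrication values.

1. Check impedance to exclude faulty contacts.
2. Fix the waveform, postoperative day, posture and anaesthetic state. Biphasic pulses of 200 µs per phase are typical.
3. Start at half this cohort's lowest threshold, increase in 20% steps until you see a twitch or EMG response, then narrow down to three responses in five trials.
4. Use a consistent fraction, commonly 50 to 80% of threshold for sensory stimulation, or around threshold and slightly above for motor work.

Keep the spreadsheet for charge ceilings, but use injection limits measured after sterilisation and rehydration, since drying and ethylene oxide can lower them in PEDOT/PVA-taurine coatings. Allow for lower limits in vivo. Script the ramp and recheck weekly, starting just below each rat's previous value, because encapsulation shifts thresholds.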